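A rat with two levers, only one delivering nicotine, may take plenty of drug while pressing both about equally. Early assessment marks it as a non-learner. Yet some such rats favour the correct lever later, when each dose costs more presses, possibly because careless pressing no longer pays.

The general point is that a pass date suited to quick performers lumps the slow together with the incapable, and so undercounts ability.

Exercise.

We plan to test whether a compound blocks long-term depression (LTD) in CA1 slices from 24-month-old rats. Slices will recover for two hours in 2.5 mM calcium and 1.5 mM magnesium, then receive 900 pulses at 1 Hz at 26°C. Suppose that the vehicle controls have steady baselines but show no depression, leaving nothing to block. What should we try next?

Solution. The control slices correspond to the undecided rats, and the two-hour recovery to the early assessment. Abandoning the preparation would probably mean discarding capable tissue. The match has a limit: the rats get further training and a harder task, whereas slices need more time before induction. Keep the stimulus as it is.

Under these conditions LTD takes hours after dissection to become fully expressible, and longer in aged tissue. Expect none at two hours, roughly 10% at four, and about 25% at six. The underlying reason is unsettled.

Hold fresh slices for at least five hours at 28–30°C, and start trains 5–7 hours after dissection, balancing compound and vehicle across that interval. Check that 80 µM D-APV blocks the depression. Before judging the compound, plot control LTD against time since dissection and confirm that it has levelled off, doing the same for any adult comparison group.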